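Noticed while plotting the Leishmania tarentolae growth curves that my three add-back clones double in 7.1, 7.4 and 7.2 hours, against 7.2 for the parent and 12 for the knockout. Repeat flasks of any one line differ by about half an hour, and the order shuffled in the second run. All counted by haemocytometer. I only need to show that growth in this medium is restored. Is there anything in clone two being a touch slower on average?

No, there's nothing there to chase. Clone two is 0.2 hours off the parent, which is less than the half hour between repeat flasks of the same line, and the order changed when you repeated the run. Haemocytometer counts alone carry about 10% sampling error per hundred cells counted, enough to shift a doubling time by that much.

All three clones grow at about the parental rate, while the knockout takes nearly five hours longer to double. That is a clear rescue, so keep all three in the figure.

Plot the curves on a log axis and show the doubling times from each run as individual points, fitted over the exponential phase only. You could write, "All three add-back clones grew at rates comparable to the parent in this medium (doubling times 7.1 to 7.4 h, versus 7.2 h for the parent and 12 h for the knockout)." State in the legend that there were two independent runs, and go ahead and write it up.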